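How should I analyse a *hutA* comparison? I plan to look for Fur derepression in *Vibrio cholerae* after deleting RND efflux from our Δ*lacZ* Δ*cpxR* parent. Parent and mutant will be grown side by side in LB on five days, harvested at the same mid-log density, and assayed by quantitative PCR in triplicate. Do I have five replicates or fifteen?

**Best answer.** Growth phase is the usual worry, but your matched harvests cover it.

Statistics would not help if the mutation could shift your readout independently of the state you care about. That probably happens in certain mutant mice, whose weak dopamine drive spoils walking as a measure of nerve survival after injury.

For *hutA*, the known side route is CpxR. In efflux mutants in LB it raises this gene while other Fur targets stay flat, and iron rescue cannot expose it because iron also suppresses Cpx. That route needs CpxR, however, and both your strains lack it.

So analyse as usual, with five replicates. Average the triplicate wells, normalise to your reference genes, and calculate each day's log mutant-to-parent ratio. Report the mean and confidence interval of those five values.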